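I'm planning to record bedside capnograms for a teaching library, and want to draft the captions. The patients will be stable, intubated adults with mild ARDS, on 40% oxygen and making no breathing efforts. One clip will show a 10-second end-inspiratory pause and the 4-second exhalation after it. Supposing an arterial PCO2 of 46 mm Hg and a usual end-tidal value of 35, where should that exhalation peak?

Your prediction depends on whether a shortfall seen at one pace persists at another. It is easy to picture a constant share of empty gas diluting every sample. But when a mixture comes from regions that exchange at different speeds, some of the apparent dilution may just be unfinished mixing, which diminishes with waiting.

In your clip, the pause probably lets alveolar gas mix and approach venous levels, and the long exhalation lets sluggish units contribute. A caption based on constant dilution could be 5 mm Hg or more too low, and students would take a normal trace for a fault.

Expect about 47–48. Even in non-severe acute respiratory distress syndrome, this hold and expiration together eliminate the average gap and overshoot arterial PCO2 by 1–2 mm Hg. The SD is about 3, so individual clips could fall anywhere from roughly 41 to 54. Mark the end of the first exhalation, check that it reaches a plateau, and state in the caption that the original 11 mm Hg should not be modelled as fixed dead space.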